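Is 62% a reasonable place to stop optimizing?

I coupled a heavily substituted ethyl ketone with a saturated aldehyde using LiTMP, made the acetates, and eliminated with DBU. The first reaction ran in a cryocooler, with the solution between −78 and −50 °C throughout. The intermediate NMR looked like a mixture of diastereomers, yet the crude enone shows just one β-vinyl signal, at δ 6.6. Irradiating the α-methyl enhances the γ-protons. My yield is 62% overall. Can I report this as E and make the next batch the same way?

Yes to both. The time to worry about this sequence is when the ketone and LiTMP have warmed past −30 °C. Complex ethyl ketones can then deliver something like one part Z to three parts E, even if you chill the enolate again, because the elimination does not necessarily send every adduct to the same alkene. Your solution stayed at or below −50 °C, so that problem does not apply.

The ordinary interpretation of your spectra is therefore right. Adducts made under cold conditions can be a diastereomeric mixture and still give excellent E selectivity. The shift fits a simple E enone, and the methyl-to-γ NOE confirms the assignment. Since you examined the crude product, you also know that the final column did not conceal a substantial amount of Z. Report it as E, with no Z detected by proton NMR.

Your yield is within the roughly 60–65% expected for these three reactions. Keep the same cryocooler settings, continue monitoring the solution temperature, and take the adducts forward together again. No further optimization is needed.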